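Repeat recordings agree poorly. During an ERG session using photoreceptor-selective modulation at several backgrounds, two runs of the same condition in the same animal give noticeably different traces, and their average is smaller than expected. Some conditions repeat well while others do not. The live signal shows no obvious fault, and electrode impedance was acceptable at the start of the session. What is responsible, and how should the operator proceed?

The likeliest cause is that the poorly repeating conditions are near the noise floor. Each trace is then mostly noise, which shrinks on averaging. This is common with rod stimuli on bright backgrounds and cone stimuli on dim ones.

Compare each run's Fourier amplitude and phase at the stimulus frequency, using neighbouring frequencies to estimate noise.

1. If amplitudes are below about three times the noise and phases scatter, the signal is too weak. Use the highest contrast that preserves silencing and record longer, since four times the sweeps halves the noise.
2. If both runs are strong but differ in phase, they are cancelling. An arbitrary or half-cycle shift suggests a trigger, starting phase or polarity error, which a photodiode recording will help locate. Correct it before averaging.
3. If disagreement is worst just after a background change, adaptation is incomplete. Work from dim to bright and wait until successive runs agree, allowing about ten minutes after large steps.
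4. If responses shrink or slow through the session, check body temperature, anaesthetic depth and corneal moisture, and remeasure impedance.

On the next attempt, repeat one strong reference condition at the start and end of each background to reveal drift. If it holds steady while a weak condition still fails with more averaging, report that response as below the detection limit.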